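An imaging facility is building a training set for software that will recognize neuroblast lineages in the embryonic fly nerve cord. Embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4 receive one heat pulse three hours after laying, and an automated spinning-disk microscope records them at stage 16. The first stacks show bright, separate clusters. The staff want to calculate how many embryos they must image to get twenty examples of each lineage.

Start from how a clone arises. For lineage i, the expected count is

n(i) = H × p(i, t),

where H is the number of hemisegments scored and p is the chance of an identifiable clone after a shock at time t.

If colors switched in the neuroectoderm, one early shock would reach all lineages. However, switching appears to happen once a neuroblast delaminates. For late neuroblasts, p is therefore small at three hours, and the required H = 20/p becomes impractical. This affects about a fifth of lineages, so change t by using two separate cohorts:

n(i) = H(early) × p(i, early) + H(late) × p(i, late).

Shock one at stages 5–8 (2.5–3.5 hours at 25°C) and the other at stage 11 (6–7 hours). Estimate each p from your tallies before sizing the screen. This also checks the timing, which is only inferred.

Color passes only to descendants of the switched cell, so take early lineages from the early cohort. Because switching often follows the first division, even those training examples will frequently lack their first-born neurons.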